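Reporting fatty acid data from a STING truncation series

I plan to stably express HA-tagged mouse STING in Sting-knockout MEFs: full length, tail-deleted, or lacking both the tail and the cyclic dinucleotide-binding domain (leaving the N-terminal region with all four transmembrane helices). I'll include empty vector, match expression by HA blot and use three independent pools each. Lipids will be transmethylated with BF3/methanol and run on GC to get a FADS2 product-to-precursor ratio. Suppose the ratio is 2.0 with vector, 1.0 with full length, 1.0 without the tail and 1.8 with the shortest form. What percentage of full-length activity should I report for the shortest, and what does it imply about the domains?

The activity you are measuring is suppression relative to vector. Full length lowers the ratio by 1.0 and the shortest form by 0.2, giving 20%. A ratio need not be linear in enzyme activity, but using logarithms gives about 15%, and using product over product plus precursor gives about 14%, so the scale doesn't alter the interpretation.

The shortest form could look weak if it failed to reach the endoplasmic reticulum, where FADS2 sits. Assuming a roughly proportional response, about four-fifths would have to be misplaced to explain your result. You retain all four transmembrane helices, which insert and anchor STING there, and you match expression, so that is unlikely. HA staining against an ER marker would be a simple confirmation.

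Report about 20% of full-length suppression, calculated as (2.0 − 1.8)/(2.0 − 1.0), and 100% for the tail deletion. The tail is dispensable for this effect, while the cyclic dinucleotide-binding domain is needed for most of it, and the transmembrane region alone does little. Claim residual activity only if your pools distinguish 1.8 from 2.0. Needing that domain does not imply needing dinucleotide binding itself, since it could supply a contact surface or stabilise the dimer.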